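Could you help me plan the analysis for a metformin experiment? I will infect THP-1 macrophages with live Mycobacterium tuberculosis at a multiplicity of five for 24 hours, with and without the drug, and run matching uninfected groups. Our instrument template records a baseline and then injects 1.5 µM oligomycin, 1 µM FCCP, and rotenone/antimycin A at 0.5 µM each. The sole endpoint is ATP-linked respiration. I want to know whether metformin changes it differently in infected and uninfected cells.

Subtract each well's oxygen consumption after oligomycin from its last baseline reading. That difference is ATP-linked respiration, and your template measures it correctly.

An infection like yours does cause trouble for basal respiration and proton leak. FCCP sends the later rotenone/antimycin A reading above baseline, so those two parameters turn negative unless their background comes from matched wells spared FCCP. Your only endpoint, however, uses two readings taken before FCCP enters the well, and the final reading never appears in the calculation.

Spread replicates of all four groups across each plate. Confirm that the baseline is steady and that the oligomycin response has levelled off before the next injection. Normalise each well's drop to cell number, since infection or treatment may change how many cells remain. Average the wells within each independent experiment, and then test the interaction between infection and metformin, treating experiment as a block.

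You need no additional wells or background correction for this question, so run the template as it stands.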